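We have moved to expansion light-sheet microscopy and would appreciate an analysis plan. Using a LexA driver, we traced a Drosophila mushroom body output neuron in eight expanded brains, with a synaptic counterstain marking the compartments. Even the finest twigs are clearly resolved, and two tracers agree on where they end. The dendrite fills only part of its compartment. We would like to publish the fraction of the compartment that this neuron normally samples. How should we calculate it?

A genetic driver is present while a neuron lives and may change the shape it reveals. Better optics and agreeing tracers cannot exclude that, and your eight brains share the driver. The evidence is qualitative and concerns split-GAL4, so the risk for your LexA line needs checking directly.

Calculate dendrite width divided by compartment width in each brain. Be wary of variable borders that match no counterstained landmark, without treating stable borders as proof. Then trace other known types that this driver labels, including in crowded samples, and compare them with other lines. If several are small only in yours, suspect the line.

Put most of your effort into an independent view. Use an unrelated driver with identical reporter and expansion protocol, or an electron microscopy reconstruction from another genotype. Establish identity from the soma, tract and axonal arbor.

Publish partial coverage as normal if that source reproduces it, and use full coverage if it shows that instead. Lacking confirmation, give a line-specific, possibly low estimate from eight brains and one line, and model both extents.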